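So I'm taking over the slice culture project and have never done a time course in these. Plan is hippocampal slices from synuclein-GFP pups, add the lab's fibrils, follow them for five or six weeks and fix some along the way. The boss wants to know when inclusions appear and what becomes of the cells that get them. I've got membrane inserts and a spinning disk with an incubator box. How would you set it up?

I'd image the same cells repeatedly in one set of slices and fix sister slices along the way, since only tracking will tell you their fate. Run a two-week pilot first to check slice health, seeding and optics.

Cut 350 µm slices from P5 to P7 pups and put three on each insert over 1 ml of medium (50% MEM, 25% horse serum, 25% HBSS, plus glucose and glutamine). Keep them at 35°C in 5% CO2 and feed three times a week. At plating, add an AAV expressing a red nuclear marker under the synapsin promoter, so you can distinguish a neuron dying from its inclusion disappearing.

After a week, discard dark or patchy slices and pipette 1 to 2 µg of freshly sonicated fibrils onto each in about 1 µl. Microinjection is better if you want to study spread. Split each pup's slices between fibrils, monomer and PBS, aiming for six pups across three preparations, and stick to one fibril lot.

Image with the insert in a glass-bottomed dish of medium, using a long working distance 20x objective. If the membrane blurs things too much, grow slices on membrane pieces you can invert, or use an upright scope with a dipping lens. Take a baseline, then image every two days for a fortnight and twice weekly afterwards, with 2 µm steps and low power. Expect neuritic inclusions within roughly a week or two, and somatic ones later. Save an overview map, because slices flatten and shift, and keep some unimaged to check for phototoxicity.

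Fix at 3, 7, 14, 28 and 42 days after seeding, in 4% PFA for an hour or two. Stain on the membrane for pS129, NeuN and GFAP, split across sister slices and each with DAPI, using 0.5% Triton and two to three days in primary. Include the tracked slices at the end, and compare survival from inclusion onset with inclusion-free neighbours followed over the same period.

Call inclusions on GFP and score pS129 afterwards, since in these mice the few that lack it are often in dying cells. Split the results by cell type too, because astrocytes with inclusions can far outlast neurons and hide their loss. Slices may differ on both counts, which your stains will show.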